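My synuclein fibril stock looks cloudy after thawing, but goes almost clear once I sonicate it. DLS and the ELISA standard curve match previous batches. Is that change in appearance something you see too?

Yes, that change is normal for synuclein fibrils. Long fibrils bundle into clumps that scatter light strongly, especially after freezing, and sonication breaks them into short fragments that scatter much less. With DLS and the ELISA curve both matching previous batches, I'd go ahead and use the stock.

A few habits will keep it consistent:

- Store single-use aliquots at -80 °C and thaw them at room temperature. Avoid keeping them on ice or in the fridge for long, as synuclein fibrils can dissociate in the cold.
- Mix the cloudy stock before taking any out, because the clumps settle and the top of the tube will be short of fibrils.
- Keep the volume, tube type and sonication settings the same, and use pulses so the sample doesn't heat up. Sonicate in closed tubes or a biosafety cabinet, since the aerosols carry seeds.
- Use the material within a few hours of sonication, as the fragments can clump again.

I'd only investigate if an aliquot stayed cloudy or kept visible flecks after your usual treatment, or if its DLS size shifted. In that case, give it another short round and remeasure, then check the probe tip or bath water level if it hasn't improved. A quick photo of this batch before and after sonication makes a handy reference.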